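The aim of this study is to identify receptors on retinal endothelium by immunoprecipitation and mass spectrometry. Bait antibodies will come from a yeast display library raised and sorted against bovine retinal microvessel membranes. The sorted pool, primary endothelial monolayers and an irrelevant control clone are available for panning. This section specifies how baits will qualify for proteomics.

Matrix carried in the immunogen may make matrix binders the majority, yielding basement membrane proteins instead of receptors. The irrelevant control cannot expose this, and late collagen depletion would probably miss most of them.

Every round, including the first, will therefore begin on decellularized retinal endothelial matrix, with only unbound yeast proceeding to live cells. We will report recovery (output divided by input) for each substrate. Picking requires a cell-to-matrix recovery ratio well above one and cell recovery clearly above control. Because supporting evidence is limited, each bait must also favor cells when tested alone.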